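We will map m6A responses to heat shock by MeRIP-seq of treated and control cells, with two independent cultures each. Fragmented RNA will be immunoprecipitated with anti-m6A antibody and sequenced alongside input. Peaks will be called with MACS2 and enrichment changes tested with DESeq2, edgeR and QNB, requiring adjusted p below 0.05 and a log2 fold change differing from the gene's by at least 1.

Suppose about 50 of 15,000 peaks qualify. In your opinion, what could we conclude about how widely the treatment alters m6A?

Fifty of 15,000 is about 0.3%, but what that means depends on how many real changes you could detect. MeRIP enrichment combines noise from the input, the pull-down and the culture, and two cultures estimate that noise poorly. If log2 enrichment has a standard deviation of roughly 0.5 between replicates, the difference between groups also has a standard error of about 0.5. A true twofold change is then only two standard errors, which will usually fail correction across 15,000 tests. At 5% power, your 50 hits could represent 1,000 changed peaks. Running three tests on the same counts does not restore that power.

Your design also misses some changes regardless of noise. A site going from 40% to 60% methylation falls below the twofold cutoff, and a uniform shift across sites would largely disappear in normalization.

I would conclude that about 50 peaks show large, detectable enrichment changes and merit validation, while the overall extent remains undetermined. The result does not show that heat shock leaves most m6A untouched. To judge breadth, simulate known changes using your observed variability, increase to perhaps six cultures per group with spike-ins, and measure total m6A in purified mRNA by LC-MS/MS.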